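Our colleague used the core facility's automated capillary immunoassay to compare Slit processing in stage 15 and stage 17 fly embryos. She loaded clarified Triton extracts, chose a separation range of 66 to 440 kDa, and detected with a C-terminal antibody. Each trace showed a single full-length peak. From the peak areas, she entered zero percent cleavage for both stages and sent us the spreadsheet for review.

Those zeros are unsupported. Like a gel, a capillary reports only protein that was extracted and falls within its range. The C-terminal fragment can run near 80 kDa without collagenase, or stay nearly undetectable until collagenase reveals it near 40 kDa. Nobody knows why laboratories differ, so she must test her own preparation.

She should rerun with a range covering both sizes, allowing for shifted migration in capillaries, and add an N-terminal antibody. Finding the roughly 150 kDa partner would indicate cleavage.

If the C-terminal peak remains absent, she should investigate recovery before invoking degradation. A conventional blot can test a hot SDS extract of the insoluble pellet and the medium from gently dissociated embryos. The washed cells, in 20 µL of PBS, should receive 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. She should compare their supernatant and lysed pellet with undigested counterparts. Signal requiring digestion would suggest matrix retention, unless the enzyme also creates it from soluble Slit.

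Fragment divided by fragment plus full-length signal estimates steady-state cleavage only when both are recovered and detected comparably.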